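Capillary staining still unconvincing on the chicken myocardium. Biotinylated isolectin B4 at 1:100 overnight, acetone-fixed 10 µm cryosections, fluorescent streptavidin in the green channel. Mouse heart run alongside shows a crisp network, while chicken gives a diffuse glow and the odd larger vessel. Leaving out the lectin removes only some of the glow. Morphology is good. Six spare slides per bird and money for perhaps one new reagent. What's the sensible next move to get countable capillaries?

I'd spend the money on a different lectin. The crisp mouse control suggests your method works and isolectin B4 simply binds chicken capillaries poorly. Lens culinaris agglutinin labels chick vessels and is my best bet. Buy it conjugated to rhodamine or another red dye, which avoids both endogenous biotin and the worst green autofluorescence.

Try 5, 10 and 20 µg/mL for an hour at room temperature in buffer containing calcium, with an unstained control. Ring individual sections to save slides. Check in transversely cut muscle that capillaries stand out, since it can also outline myocytes.

If they don't, try alkaline phosphatase histochemistry with borrowed BCIP/NBT, omitting levamisole. Activity generally survives acetone, but capillary labelling varies between species, so test one slide first.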